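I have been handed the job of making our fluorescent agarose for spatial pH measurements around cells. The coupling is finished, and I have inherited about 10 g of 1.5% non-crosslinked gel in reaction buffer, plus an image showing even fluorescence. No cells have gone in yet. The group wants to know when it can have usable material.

Above all, I must dissolve this gel completely in DMSO and bring it back out with acetone. Water is tempting, but weeks of it could leave plenty of loose dye to smear our maps.

I have 150 mg of polymer. After draining and rinsing it (100 mL water, 150 mL acetone, 5 mL DMSO), I'll give it about 90 minutes in 20 mL DMSO and add acetone until precipitation ends. The filtered solid gets a 100 mL acetone rinse and a night in 200 mL acetone. I can't tell how much that soak contributes, so it stays. Then I'll filter, rinse with 50 mL water and 100 mL acetone, and air-dry for two days. I need foil and solvent-resistant filters.

Clean filtrate won't tell me what remains inside. I'll recast at 1.5%, photobleach several 10 µm spots and watch for recovery over 500 seconds, once for 1–2 hours. Regained over lost intensity should stay at zero while a water-washed control recovers. If mine recovers too, I'll repeat the purification. I'll tell the group about a week.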